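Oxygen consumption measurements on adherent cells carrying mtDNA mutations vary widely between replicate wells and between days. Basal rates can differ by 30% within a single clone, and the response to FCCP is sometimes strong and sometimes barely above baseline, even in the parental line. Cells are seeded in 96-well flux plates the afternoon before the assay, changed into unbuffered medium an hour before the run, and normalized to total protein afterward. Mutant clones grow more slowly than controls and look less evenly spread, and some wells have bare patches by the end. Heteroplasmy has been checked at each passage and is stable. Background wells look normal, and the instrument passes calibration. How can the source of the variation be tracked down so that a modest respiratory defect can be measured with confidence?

Uneven seeding and cell loss are the best bet, with a poorly tuned FCCP dose adding to the erratic maximal rates. The instrument samples a small central area, so patchiness changes the reading in ways that total protein cannot correct, especially if cells detach before lysis.

Start with one parental plate crossing three densities (say 10,000, 20,000 and 30,000 cells per well) with 0.25, 0.5, 1 and 2 µM FCCP, coating half the wells with poly-D-lysine or collagen. Image before the medium change, after it and after the run. Patches from the outset implicate seeding, those appearing later implicate washing or mixing, and a weak response in intact monolayers points to FCCP or the medium.

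For even monolayers, seed a well-dispersed suspension, remix it often and rest the plate for an hour at room temperature before incubation. Aim for 80 to 90% confluence at assay, adjusting the seeding for each slower clone. Wash gently, always leaving some liquid behind. If the mutants still spread poorly, allow two days for attachment.

Too much FCCP inhibits respiration, so repeat the titration on the mutants and use single-use aliquots. Oligomycin can also depress the maximum, so try some wells without it. If the response stays erratic, try BAM15. Make the medium fresh, typically with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine at pH 7.4 at 37°C, and keep the time since feeding and the hour without CO2 consistent.

For the comparison itself, use six to eight wells per clone, scattered across the plate and away from the edges. Normalize to Hoechst nuclear counts, subtract the rate after rotenone and antimycin A, and set image-based exclusion rules beforehand. Once well-to-well variation is around 10 to 15%, compare several mutant and control clones on the same plates over at least four days, treating clones as replicates and day as a block. If attachment remains unreliable, measure suspended cells in an Oroboros chamber.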